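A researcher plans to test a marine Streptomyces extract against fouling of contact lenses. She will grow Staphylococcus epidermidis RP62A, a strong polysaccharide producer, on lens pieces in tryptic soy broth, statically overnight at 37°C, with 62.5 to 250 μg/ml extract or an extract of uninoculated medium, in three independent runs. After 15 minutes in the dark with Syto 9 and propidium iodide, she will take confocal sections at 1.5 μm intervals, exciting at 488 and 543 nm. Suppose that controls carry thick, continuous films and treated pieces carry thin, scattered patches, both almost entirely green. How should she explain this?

The obvious reading is that the extract limits biofilm formation on the lens while leaving the attached cells alive. Syto 9 enters cells generally, whereas propidium iodide enters those with damaged membranes and turns them red. Thin, scattered green patches therefore represent much less biofilm, made of cells with intact membranes. The uninoculated medium control attributes the difference to something the Streptomyces produced.

Could the abundant polysaccharide of RP62A keep propidium iodide out, or could the imaging miss red cells, so that killing goes unseen? For that to change the answer, detection would have to fail in the treated patches. Yet these are the thinnest and most accessible material in the experiment. Propidium iodide is a small molecule, the matrix is mostly water, and diffusion across a few micrometres takes roughly seconds even if considerably hindered, against 15 minutes of staining. The 543 nm line excites the dye well, and sections 1.5 μm apart would not systematically miss red cocci about 1 μm wide while capturing their green neighbours. Any loss of dye or signal with depth would mainly affect the thick controls, where hidden dead cells would be no evidence of killing by the extract. If many cells in the treated patches had damaged membranes, she would see them.

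The straightforward explanation holds. She should report that, at the concentrations tested, the extract markedly reduces biofilm coverage and thickness, with no sign of killing among the cells on the lens. This fits a non-bactericidal antibiofilm action, such as interference with attachment or matrix accumulation, and a growth curve at the same doses would tell her whether slower growth contributes.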